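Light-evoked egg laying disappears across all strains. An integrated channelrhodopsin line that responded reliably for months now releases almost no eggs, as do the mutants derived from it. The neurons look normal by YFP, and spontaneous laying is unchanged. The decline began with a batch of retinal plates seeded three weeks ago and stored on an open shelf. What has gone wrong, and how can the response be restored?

The retinal on those plates has almost certainly degraded. Channelrhodopsin needs all-trans retinal, which worms must be fed, and it breaks down in room light and air. The protein still fluoresces without it, which explains the normal YFP, normal spontaneous laying and simultaneous failure of every strain.

Discard that batch and make fresh plates:

- Dissolve all-trans retinal at 100 mM in ethanol and keep small, foil-wrapped aliquots at -20°C.
- Under dim light, add 4 µl per ml of OP50 culture (400 µM) and seed about 200 µl per 6 cm plate.
- Dry the plates overnight in the dark, store them in a light-tight box at 4°C, and use them within a week.
- Transfer L4s onto them, keep them dark at 20°C, and test the adults about 24 hours later.

To confirm the cause, compare the parent line on fresh, old and retinal-free plates, using 10 to 15 worms each. Fresh plates should restore the response by the next day, while the old ones should behave much like the retinal-free control.

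If fresh plates also fail, check these in order:

- The retinal stock may have degraded too, especially if it is old or often opened. Repeat with newly bought powder or a neighbor's working aliquot.
- The light may have weakened through a changed setting, shifted LED or failing driver. Measure the power at the agar and compare it with your earlier value. A few mW/mm² at 470 nm is usually ample.
- The line may have changed, though that is unlikely with normal YFP and all strains affected. Thaw an early stock only if retinal and light both check out.

Repeat any mutant experiments done on the suspect batch, since weak responses there could pass for phenotypes. From now on, date the plates and run the parent line in every session, so that a bad batch shows up on its first day.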